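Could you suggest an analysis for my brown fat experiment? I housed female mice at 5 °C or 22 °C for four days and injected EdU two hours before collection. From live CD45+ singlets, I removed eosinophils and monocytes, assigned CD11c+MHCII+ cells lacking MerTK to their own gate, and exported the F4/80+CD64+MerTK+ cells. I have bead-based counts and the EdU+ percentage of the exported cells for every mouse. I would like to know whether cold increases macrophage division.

Most people would start by comparing the EdU+ percentage between temperatures, and that is the right analysis for your data.

That comparison can mislead when macrophages are defined by F4/80 alone. Monocyte-derived dendritic cells share the marker, expand in cold brown fat and may supply much of the cycling signal. Your exported cells carry both CD64 and MerTK, and the dendritic cells are already in another gate, so you can read the labelling as belonging to macrophages.

Set the EdU threshold using tissue from an uninjected mouse taken through the same detection reaction. Treat each mouse as one replicate, and report the difference between temperatures with its confidence interval. Check that you collected enough positive events for a stable estimate. Then multiply each EdU+ fraction by that animal's macrophage count to obtain labelled macrophages per depot.

If the labelled fraction rises, report increased macrophage proliferation on day four. A two-hour pulse leaves little time for labelled marrow cells to arrive and mature. If it stays flat, report no detectable increase at that time point.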